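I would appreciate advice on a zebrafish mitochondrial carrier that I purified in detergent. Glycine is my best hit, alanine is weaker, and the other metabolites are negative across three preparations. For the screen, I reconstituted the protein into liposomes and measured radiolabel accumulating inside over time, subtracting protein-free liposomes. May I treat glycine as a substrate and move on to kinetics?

Yes, go ahead. This pair of hits calls for caution when the evidence is a melting shift, because at 10 mM either can nonspecifically add about 0.5–1°C, and unrelated carriers are then needed for comparison. You measured movement into liposomes, so that effect on melting does not enter your readout.

Find the interval over which uptake is linear, then measure initial rates across a range of glycine concentrations. Keep the internal solution constant, subtract your protein-free blanks and fit v = Vmax[S]/(Km + [S]). Repeat for alanine.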